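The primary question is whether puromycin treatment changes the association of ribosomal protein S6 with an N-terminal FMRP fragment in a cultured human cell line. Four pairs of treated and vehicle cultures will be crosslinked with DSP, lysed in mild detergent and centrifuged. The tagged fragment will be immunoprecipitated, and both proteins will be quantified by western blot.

All cultures will receive 10 µM DSP in PBS for 30 minutes at room temperature. The conventional 0.5–1 mM is unsuitable because, in a human cell line, it drives most of this fragment into the pellet, leaving only a residue to analyze. The selected dose keeps the bait largely soluble and supports recovery of known partners. Because the extent of crosslinking at this dose is uncertain, signals will be reported as co-precipitation. The endpoint will be the S6-to-bait ratio at 10 µM, compared within each puromycin and vehicle pair.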